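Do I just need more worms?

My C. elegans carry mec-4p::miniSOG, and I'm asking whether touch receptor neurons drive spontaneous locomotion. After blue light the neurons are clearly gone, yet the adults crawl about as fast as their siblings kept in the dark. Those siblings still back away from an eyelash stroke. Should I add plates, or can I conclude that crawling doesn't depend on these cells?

Your controls also express miniSOG, which in touch neurons can impair crawling even in darkness. Both groups may already be slow, and more plates won't fix that. Responding to an eyelash doesn't establish normal locomotion either.

Compare dark carriers' speed with that of background-matched, transgene-free worms. Use undisturbed hermaphrodites on food, where the slowing shows, and include a mec-4 loss-of-function mutant to verify that you can detect it. If dark carriers are slow, your null is inconclusive, so try an independent or lower-expression line. Labs report mixed results, so check your strain before assuming either way.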